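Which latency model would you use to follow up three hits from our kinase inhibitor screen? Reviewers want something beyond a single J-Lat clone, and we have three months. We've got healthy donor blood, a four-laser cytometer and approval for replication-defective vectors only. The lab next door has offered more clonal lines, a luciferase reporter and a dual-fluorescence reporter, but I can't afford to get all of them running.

I'd use the dual-fluorescence reporter in primary CD4 T cells, provided it's a single-round vector covered by your approval. It answers the reviewers with primary cells and diverse integration sites, and your cytometer can distinguish active, silent and untransduced cells.

1. Spend the first month piloting two donors. Activate with CD3/CD28 for two to three days, transduce using your neighbors' protocol, and read three to four days later. Then rest the cells in low IL-2 for about a week and check that they respond to restimulation.
2. In month two, test four to six donors at three or four concentrations around each hit's J-Lat EC50 for 24 to 48 hours. Keep transduction similar, since more virus can lower latency. Include DMSO and CD3/CD28 or PMA/ionomycin controls. If your hits suppress reactivation, add them an hour before stimulation.
3. Keep month three for repeats and a structurally unrelated inhibitor of each kinase.

Prefer a reporter with its constitutive cassette in nef. Placed between the tat/rev exons, it can deplete Tat and Rev and make real hits look inactive. This may not hold for every vector, so check that PMA/ionomycin reactivates yours well in the pilot.

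Report the active fraction of live, transduced cells by donor, and stain for CD69 and CD25 to catch general effects on activation. Watch the constitutive color too, since it can dim with resting or drug treatment and distort your denominator.

If the primary cells aren't working by week five, use the same reporter in polyclonal Jurkats. Extra clones add only a few integration sites, and luciferase is better suited to larger screens.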